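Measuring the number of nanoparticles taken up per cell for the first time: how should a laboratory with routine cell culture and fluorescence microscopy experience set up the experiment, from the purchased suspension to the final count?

I'd use confocal stacks of fixed, membrane-stained cells and convert fluorescence to particle numbers using the brightness of single particles. Simply counting spots underestimates uptake, because one endosome can hold many particles.

- Start with bright, internally labelled particles, ideally around 100 nm. Calculate number concentration from mass concentration, diameter and density. For 100 nm silica, 1 µg is roughly a billion particles. Never freeze the stock.
- Bath sonicate for 5 to 10 minutes and check the size in water and medium by dynamic light scattering. Test the filtrate from a centrifugal filter for free dye.
- Seed about 30,000 to 50,000 cells per well on number 1.5 coverslips in a 24-well plate, aiming for 60 percent confluence the next day.
- Pilot 1, 10 and 50 µg/mL in 0.5 mL of complete medium for four hours, diluting just before use. Keep the serum in, since without it silica can form clumps on cells that are too large and bright to count. Include untreated cells for background and a 4 °C control for surface binding.
- Wash three times, fix in 4 percent formaldehyde for 15 minutes, and stain with fluorescent wheat germ agglutinin and DAPI without permeabilising.
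- Check the pilot cells for large surface clumps, which can form even when light scattering shows good dispersion. If you see them, try a lower dose.
- Image whole cells with a 60x or 63x oil objective, about 80 nm pixels and 0.25 µm steps, avoiding saturation. Choose fields without viewing the particle channel.
- Image sparse particles on glass in the same mountant at identical settings. In Fiji, divide the background-corrected signal inside each cell by the median integrated signal of one particle.

Make that sparse slide first, since it tells you whether single particles are detectable before you commit any cells. For the main experiment, measure 30 to 50 cells per condition on each of three separate days, treating days as the replicates. Report the counts as estimates and show their distribution.

If you only have widefield, deconvolved stacks can work for flat cells. Flow cytometry is better for comparing many conditions, and ICP-MS suits gold or other metal particles, although both include particles stuck to the surface.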